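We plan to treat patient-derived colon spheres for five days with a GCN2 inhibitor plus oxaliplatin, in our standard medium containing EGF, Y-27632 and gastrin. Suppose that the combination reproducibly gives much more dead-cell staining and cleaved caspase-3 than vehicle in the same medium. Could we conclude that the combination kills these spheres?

You would be measuring death with a survival aid present, which can make a treatment look weaker than it is. Y-27632 can conceal the core killing caused by three days of GCN2 inhibition alone. That may not hold everywhere, since labs' results differ, so a single-agent negative should be checked with and without it.

Concealment misleads when death fails to appear, however, and you are supposing that it does appear. The supplement is also in your vehicle wells, so it cannot by itself explain the difference. Five days with oxaliplatin is, moreover, a setting in which GCN2 inhibition can kill despite Y-27632.

So yes, you could. Run it in your standard medium, and if the result is as you describe, report that the combination kills these spheres under those conditions.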